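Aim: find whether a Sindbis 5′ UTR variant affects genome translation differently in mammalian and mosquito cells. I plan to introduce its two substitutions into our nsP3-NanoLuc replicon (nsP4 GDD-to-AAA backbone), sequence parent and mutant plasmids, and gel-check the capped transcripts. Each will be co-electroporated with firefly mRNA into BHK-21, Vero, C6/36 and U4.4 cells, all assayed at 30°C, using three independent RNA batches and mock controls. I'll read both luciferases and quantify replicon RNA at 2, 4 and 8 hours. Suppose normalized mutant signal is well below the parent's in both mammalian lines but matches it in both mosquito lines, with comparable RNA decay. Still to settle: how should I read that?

Substitutions in the Sindbis 5′ UTR can affect replication, RNA stability and translation, so the first task is to establish which could produce this signal. The GDD-to-AAA change disables the polymerase, removing amplification as an explanation. NanoLuc within nsP3 therefore reports protein made from the delivered genomes, and it lies upstream of the usual opal codon, so host differences in readthrough should matter little.

Temperature could mimic a host effect by changing the stability of the 5′ hairpin, but all four lines are assayed at 30°C. Differences in delivery are addressed by firefly mRNA and replicon quantification. Reporter folding and turnover may vary between hosts, yet parent and mutant encode the same protein, so these effects should cancel within each line.

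A gel cannot show capping efficiency, and a poorly capped mutant transcript could translate badly. However, a chance defect would have to recur across three independent batches while sparing both mosquito lines. Total RNA measurements can also include molecules unavailable to ribosomes, but electroporation largely avoids endosomal trapping, and two substitutions are unlikely to alter delivery. Comparable decay thus makes instability an unlikely main cause.

Innate defences deserve consideration because the alphavirus 5′ structure helps its cap evade mammalian IFIT1. Vero and BHK-21 cells are poor interferon producers, which weakens an explanation based on induced interferon without excluding basal restriction. Such restriction would in any case be an effect on translation. Likewise, defective RNA interference in C6/36 cells is unlikely to explain the mosquito result, since competent U4.4 cells agree.

The work can go ahead as planned. With fairly high confidence, the supposed pattern would mean that the variant reduces translation of incoming genomes in these mammalian lines at 30°C, with no detectable penalty in these mosquito lines. The responsible factor and the consequences for viral fitness would remain open.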